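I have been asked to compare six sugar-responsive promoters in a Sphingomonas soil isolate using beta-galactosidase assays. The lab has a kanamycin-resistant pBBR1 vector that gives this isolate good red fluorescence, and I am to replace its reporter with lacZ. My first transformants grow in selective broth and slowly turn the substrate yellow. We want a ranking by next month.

Such readings arise from whichever cells carry plasmid, possibly a minority. In Rhodopseudomonas palustris CGA009, kanamycin maintains pBBR1-mRFP yet can leave under one copy per chromosome with lacZ or an RSF1010 origin, making gentamicin the default there. My isolate needs its own comparison, since red fluorescence cannot vouch for lacZ.

I'll time wild-type growth arrest under both drugs, then plate drug-free and watch ten days for survivors. With each marker in the actual lacZ construct, I'll measure marker copies divided by single-copy chromosomal gene copies by qPCR. I want fast, irreversible arrest and a ratio above one.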